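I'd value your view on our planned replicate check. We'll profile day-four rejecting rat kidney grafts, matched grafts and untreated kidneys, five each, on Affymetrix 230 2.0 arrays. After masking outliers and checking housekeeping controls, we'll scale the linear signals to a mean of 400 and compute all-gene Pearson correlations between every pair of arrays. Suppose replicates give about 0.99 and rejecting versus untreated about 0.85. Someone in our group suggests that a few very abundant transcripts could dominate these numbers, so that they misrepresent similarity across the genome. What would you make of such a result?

Pearson correlation is built from deviations about the mean, so on a linear scale bright probe sets count most. With a mean of 400, a signal of 10,000 contributes several hundred times as much variance as one near background. Your colleague is right about that weighting, so let me see whether a few transcripts could produce your result.

The array has about 31,000 probe sets, and hybridization and scanner saturation limit the brightest to a few tens of thousands on your scale. If I assume a standard deviation across probe sets of roughly 1,300, the total sum of squares is about 50 billion. One probe set at 20,000 supplies less than 1% of that. Most of the weight will therefore be spread over hundreds of well-expressed genes.

Now, what does it take to reach 0.85? For arrays with similar variance, the squared differences must sum to about 30% of that total, or 15 billion. That is roughly forty probe sets falling from 20,000 to nothing, or six hundred shifting by 5,000 each. A handful could not plausibly do it. A broad shift is also just what I'd expect in rejection, as tubular transport and metabolic transcripts fall and leukocyte and interferon-induced transcripts rise. And the same weighting applies to your replicate pairs, which stay at 0.99, so those bright genes are consistent between animals within a group.

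I'd take the result at face value as a replicate check: your replicates agree well, and rejecting kidneys differ substantially and reproducibly from untreated ones. Log signals would give faint genes more weight and change the coefficients, but I'd expect the same grouping. Go ahead with the gene-level analysis, using the matched grafts to separate rejection from the effects of transplantation.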